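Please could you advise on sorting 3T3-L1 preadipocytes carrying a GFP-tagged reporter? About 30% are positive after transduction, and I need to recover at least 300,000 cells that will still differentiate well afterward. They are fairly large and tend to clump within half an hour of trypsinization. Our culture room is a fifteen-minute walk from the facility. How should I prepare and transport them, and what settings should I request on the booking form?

Request a 100 µm nozzle at about 20 psi, or 130 µm if the facility finds these cells clog, and bring 3 to 4 million cells. At 30% positive, that covers your target even if you lose half.

- Harvest at about 70% confluence, since overgrowth during expansion compromises differentiation. Detach with Accutase or brief trypsinization, quench and wash.
- Resuspend at 2 to 3 million per mL in calcium- and magnesium-free PBS with 1% BSA, 2 mM EDTA and 25 mM HEPES to limit clumping.
- Carry them on ice in capped polypropylene tubes, and filter through a 40 to 70 µm strainer immediately before loading. Bring spare buffer and untransduced cells for gating.
- Book an hour for a sterile, chilled bulk sort in purity mode at 1,000 to 2,000 events per second. Specify GFP (488 nm laser, roughly 530/30 filter), singlet gating and DAPI exclusion, and declare the viral vector.
- Collect into serum-coated 15 mL tubes containing 3 mL of medium with 20% calf serum and antibiotics.

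Aim for 500,000 cells, excluding the brightest few percent in case overexpression affects differentiation. Spin at 200 g for five minutes, plate promptly in a T75 and change the medium next morning. Allow a passage or two for recovery, freeze some early, and differentiate alongside unsorted cells the first time.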